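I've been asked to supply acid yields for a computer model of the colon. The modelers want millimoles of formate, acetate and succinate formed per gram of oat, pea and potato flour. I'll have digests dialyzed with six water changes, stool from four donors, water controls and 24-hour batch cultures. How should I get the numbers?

The chromatograph will give me how much is there, and I'm being asked how much was formed. A reading that pools several origins overstates any one of them, unless the blank reproduces all the others. I remember this from the antibody used to detect DNA:RNA hybrids. It also binds double-stranded RNA, which survives routine cleanup and differs between strains, so no shared background corrects it.

My cleanup is dialysis, my shared background is water, and my survivor would be acid from the flour or its digestion. Endpoint subtraction would then give the model inflated yields, perhaps with the wrong sign. If a culture went from 9 to 6 mM formate against a steady 1 mM control, I'd enter a gain of 5 for a loss of 3.

Even six water changes can leave acids in a digest, so each flour needs its own measured starting point. I'll sample every vessel straight after inoculation, spin promptly and freeze the supernatant. I'll sample again at 5, 10, 16 and 24 hours, since formate and succinate can peak early. From each vessel's change I'll subtract the change in that donor's control, and only then convert to net millimoles per gram.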